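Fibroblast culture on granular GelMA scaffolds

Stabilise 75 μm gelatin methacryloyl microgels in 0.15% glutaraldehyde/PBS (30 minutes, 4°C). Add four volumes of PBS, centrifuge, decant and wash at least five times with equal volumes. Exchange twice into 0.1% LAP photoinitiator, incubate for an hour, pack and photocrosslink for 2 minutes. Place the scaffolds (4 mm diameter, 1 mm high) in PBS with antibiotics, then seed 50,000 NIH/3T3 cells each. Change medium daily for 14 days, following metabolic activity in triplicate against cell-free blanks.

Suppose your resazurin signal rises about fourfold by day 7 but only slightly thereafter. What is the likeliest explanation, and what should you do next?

A fourfold rise suggests roughly two doublings, to around 200,000 cells if most attached, on a scaffold of only about 13 µL. NIH/3T3 cells are contact inhibited and tend to fill the outer surface and nearby pores first.

Could leftover glutaraldehyde be holding them back? It starts at about 15 mM, and the dilution, washes and exchanges lower it roughly 600-fold or more. Transfer into PBS and medium then brings it to around micromolar levels or below, before daily changes remove the rest. Toxicity would also be strongest just after seeding, so it does not fit a week of growth followed by a plateau.

The likeliest explanation is that the cells have filled the readily accessible space and slowed their growth. Continue to day 14, and take one reading with a shorter resazurin incubation to confirm that the dye is not being exhausted. Then image live/dead and actin-stained scaffolds through their depth, expecting viable, crowded outer layers. If you need a longer growth phase, seed fewer cells.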